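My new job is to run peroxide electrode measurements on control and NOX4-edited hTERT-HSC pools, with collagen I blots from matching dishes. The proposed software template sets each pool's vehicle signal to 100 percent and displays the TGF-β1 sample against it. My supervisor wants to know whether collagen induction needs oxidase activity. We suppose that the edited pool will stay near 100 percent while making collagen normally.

The template gives each pool its own reference, and that would erase any difference at rest. These edited pools lose the TGF-β-induced H₂O₂ increase but start from a higher baseline. A reading of 100 percent could therefore represent a lot of peroxide.

I will export the raw currents, subtract a cell-free blank and calibrate against H₂O₂ standards. Dividing the amount by milligrams of protein and collection hours will put both pools on one scale.

Even a calibrated electrode cannot tell me which enzyme the collagen response needs. NOX1 sustains activation in these cells without any gain in expression, although labs disagree in their results, so I must check ours. I will transfect each pool with NOX1 or scrambled siRNA, verify the knockdown by blot, and take peroxide at 24 hours and collagen at 48, with and without TGF-β1.

Collagen induction that fails only when both enzymes are depleted will mean redundancy. I am replacing the percentage template and booking the siRNA dishes before I give my supervisor an answer.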